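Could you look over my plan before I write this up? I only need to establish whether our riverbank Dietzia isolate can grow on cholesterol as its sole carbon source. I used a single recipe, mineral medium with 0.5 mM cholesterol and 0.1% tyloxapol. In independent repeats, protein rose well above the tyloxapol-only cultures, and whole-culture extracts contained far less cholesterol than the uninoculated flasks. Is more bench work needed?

You can go ahead and write it up. Relying on one recipe causes trouble when a culture fails to grow, because that strain may need the steroid delivered differently. You would then compare no carrier, methyl-β-cyclodextrin and tyloxapol before accepting the failure. Your isolate repeatedly grew and removed cholesterol, so there is no negative to question, and your controls account for growth on tyloxapol itself. Report the net protein gain and the fraction removed, and state that cholesterol served as the sole carbon source when supplied with 0.1% tyloxapol.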